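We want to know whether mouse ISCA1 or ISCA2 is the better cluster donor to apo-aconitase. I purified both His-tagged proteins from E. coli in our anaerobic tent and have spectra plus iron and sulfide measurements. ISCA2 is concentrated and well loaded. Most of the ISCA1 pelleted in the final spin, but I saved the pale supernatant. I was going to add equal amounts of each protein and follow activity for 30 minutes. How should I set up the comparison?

Remake ISCA1 first, or your ranking may just reflect preparation quality. The tent suits ISCA2, but ISCA1 can precipitate there while retaining a nearly full, transferable [2Fe–2S] complement when purified cold in air. Findings differ among groups, so verify this by processing one pellet both ways with unchanged buffers.

Begin with the UV-visible spectra, as air can change what cluster is bound, or where, despite good loading. A mismatch sends you back to anaerobic purification, perhaps with new buffers. With a match, pick the larger recovery, calculated as half the moles of soluble monomer times the lower of iron and sulfide per monomer. If only aerobic material is usable, confirm its cluster type against whole-cell Mössbauer spectra of ⁵⁷Fe cultures with and without induction.

Then perform every aconitase reaction in the tent, wherever the donor was made. Match donors by cluster content and supply at least four irons per apo-aconitase. Include DTT, because fusing two [2Fe–2S] clusters takes electrons. Run a donor-free blank, and express activity relative to chemically reconstituted aconitase.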